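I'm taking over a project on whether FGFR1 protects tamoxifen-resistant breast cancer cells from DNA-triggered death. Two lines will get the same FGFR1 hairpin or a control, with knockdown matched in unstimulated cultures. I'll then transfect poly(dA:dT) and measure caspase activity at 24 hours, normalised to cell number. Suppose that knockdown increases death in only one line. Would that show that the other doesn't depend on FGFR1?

I'd be comparing two systems on the strength of a match made before either is challenged. A challenge can cancel a manipulation more thoroughly in one system than another. The one that loses it then looks indifferent, and a difference in how long the tool works passes for a difference in biology.

My unresponsive line might just be the one that gets its FGFR1 back. I would label it independent and go hunting for a bypass pathway that needn't exist.

Silenced FGFR1 mRNA can recover within 24 hours of poly(dA:dT), partly or completely depending on the line, and control cells give no hint of it. The reason isn't known, nor whether it would affect death.

I'll therefore plate sister wells for RNA, covering both hairpins with and without stimulus in each line, and harvest them when I read caspase. If the unresponsive line's FGFR1 has climbed toward its stimulated control, I can claim nothing about independence until I've repeated the assay with a knockout or an acute inhibitor.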